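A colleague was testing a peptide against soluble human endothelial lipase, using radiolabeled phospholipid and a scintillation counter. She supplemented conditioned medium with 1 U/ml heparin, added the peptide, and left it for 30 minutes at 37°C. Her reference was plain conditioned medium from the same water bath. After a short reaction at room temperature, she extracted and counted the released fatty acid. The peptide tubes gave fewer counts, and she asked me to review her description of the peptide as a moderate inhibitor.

The heparin could account for that result. At this concentration and temperature it can make the enzyme decay about 1.7 times faster, leaving some 40% less activity than the reference after half an hour. That loss happens before substrate is added, so it affects a radiometric assay just as it would a fluorescent one. Expressing counts relative to an unincubated sample leaves it in place.

I recommended repeating the experiment with four sets of tubes, containing no additions, peptide, heparin, or both. She should incubate them together, subtract no-enzyme blanks, and confirm that product formation is linear over the reaction. The figure she wants is 1 − (net counts with peptide and heparin / net counts with heparin only), using tubes withdrawn at the same moment. If those counts agree, she has no evidence of inhibition under these conditions.

The destabilization is not widely replicated, so she should verify it by also adding heparin to a reference tube just before the substrate. Faster decay predicts no immediate drop, whereas assay interference predicts one.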